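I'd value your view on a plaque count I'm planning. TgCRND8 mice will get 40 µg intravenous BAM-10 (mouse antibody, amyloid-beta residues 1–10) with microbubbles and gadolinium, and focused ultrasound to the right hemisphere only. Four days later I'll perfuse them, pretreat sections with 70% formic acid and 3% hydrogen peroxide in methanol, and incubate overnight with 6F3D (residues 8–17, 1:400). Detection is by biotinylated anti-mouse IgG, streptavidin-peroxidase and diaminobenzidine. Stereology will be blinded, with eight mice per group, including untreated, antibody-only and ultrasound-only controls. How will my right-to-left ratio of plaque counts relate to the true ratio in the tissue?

Let's first ask whether BAM-10 could hide plaques, since the epitopes overlap. We inject about 270 pmol. If roughly 0.1–1% enters the sonicated hemisphere, we have 0.3–3 pmol facing perhaps hundreds of picomoles or more of deposited amyloid-beta. Accessible surfaces could be more heavily coated, but losing a plaque from the count requires blocking most of its sites. We then apply 70% formic acid, which dissociates antibody complexes and exposes buried epitopes, before giving 6F3D all night to bind. Masking should be negligible.

Could our anti-mouse secondary instead add plaques on the right by detecting BAM-10 or leaked endogenous IgG? The barrier reseals within roughly hours to a day, and we have four days of clearance, perfusion and acid treatment. Any surviving plaque-bound IgG marks objects that 6F3D would stain anyway, while diffuse IgG gives haze rather than discrete deposits. A section without primary antibody would show its extent.

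So we expect the measured right-to-left ratio to track the true ratio, within sampling error. Untreated and antibody-only mice should sit near one. A lower ratio after combined treatment means fewer plaques on the right, and the ultrasound-only group tells us how much BAM-10 adds.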